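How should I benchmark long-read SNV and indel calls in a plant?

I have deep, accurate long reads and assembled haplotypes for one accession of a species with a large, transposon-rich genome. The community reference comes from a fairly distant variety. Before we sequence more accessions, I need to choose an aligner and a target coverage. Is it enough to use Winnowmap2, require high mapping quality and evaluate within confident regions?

Repeat-aware alignment, a quality cutoff and a mask are the customary safeguards, but none controls where reads originate. Reads from sequence absent in your reference can pile onto similar repeats inside confident regions, even at mapping quality 60. This can hurt more than polyploidy, and in bad cases about half your SNV calls may be false.

Make minimap2 your default. Although the two perform alike in humans, expect lower F1 from Winnowmap2 in divergent plants. Support for that ranking is narrow, and truth built with minimap2 may flatter it, so check both.

1. Derive true variants by aligning each haplotype to the reference with minimap2 asm5, or asm20 for potato-like divergence. Retain regions that are one-to-one in all haplotypes. For a diploid, verify variants against read k-mers, aiming above 99% support.
2. Run GATK HaplotypeCaller at the actual ploidy, since diploid-trained DeepVariant can miss many single-copy alleles in polyploids. Discard calls with quality by depth under 2, or under 5 for single-base indels.
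3. For each aligner at several depths, report precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels, and allele detection from dosage-correct genotyping.
4. Examine the errors. Clustered false SNVs with high recall suggest mismapping. Correct alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts.
5. Run the decisive test by simulating reads from your assembly at about 10-fold and 30-fold. Keep those with over half their bases originating in one-to-one regions, repeat the pipeline, and compare with unfiltered reads. If mismapping is the cause, precision rebounds and stops declining with coverage, although recall may drop.
6. If it is confirmed, try a closer reference, stricter masks or a pangenome with similar haplotypes. These remedies are unproven here, so benchmark again before paying for more depth.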